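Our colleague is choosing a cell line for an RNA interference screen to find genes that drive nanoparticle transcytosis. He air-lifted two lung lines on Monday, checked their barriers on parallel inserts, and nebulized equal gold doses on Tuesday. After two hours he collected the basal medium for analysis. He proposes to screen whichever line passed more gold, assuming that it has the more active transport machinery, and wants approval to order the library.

Hold the order, because he may simply be selecting the drier culture. Surface liquid can differ severalfold between lines, and thinner layers put particles closer to cells at higher concentrations.

He should collect it from unrinsed spares at dosing time and calculate depth (µm) as 10 × volume (µL) / area (cm²), imaging confocally below about 10 µm. He should then assay surface rinses, cells and basal medium separately, early and late. If the wetter line retains gold on top before catching up, depth is a plausible but unproven cause. He should choose after retesting at matched depths with barriers rechecked.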